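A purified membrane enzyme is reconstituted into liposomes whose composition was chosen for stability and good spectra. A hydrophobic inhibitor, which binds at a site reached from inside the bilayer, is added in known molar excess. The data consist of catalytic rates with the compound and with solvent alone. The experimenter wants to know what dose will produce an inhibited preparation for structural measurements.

Begin with what the rate reports. If bound enzyme is inactive, the rate relative to control is 1 − f, where f is the occupied fraction. For simple binding, f = x/(K + x), where x is the mole fraction of free inhibitor within the bilayer and K is the dissociation constant in those units.

The experimenter sets only the amount added. With R inhibitors and L lipids per protein, x cannot exceed R/(R + L), and poor penetration could leave it far lower. Nanomolar potency measured elsewhere therefore cannot guarantee occupancy. In short, saturated lipids such as DMPC/DMPA, the required dose can be roughly thirtyfold higher than in native-like ones, so provisionally expect a tenfold excess to leave activity near control. Support for that factor is slender, and it should not be extended to detergents or inhibitors binding from water.

Because x is unknown, lipid and dose must be tested together. Reconstitute at equal L in the usual mixture and a native-like one, such as POPE/POPG (4:1) for an E. coli inner-membrane protein. Since thirty times ten is 300, vary R from 1 to at least 300. Fix preincubation, initially at one hour at room temperature, and normalize each curve to its own solvent control.

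The same expression limits useful dosing. For L = 120, the ceiling rises from about 8% at R = 10 to 71% at R = 300, where aggregation or bilayer disruption could mimic binding. Changing lipids is therefore preferable.

If the curves separate, probe penetration by proton magic-angle-spinning NOESY, using protein-free vesicles in heavy water, one drug per five lipids, and 50 to 400 ms mixing. Cross peaks depend on proximity and mobility, so weaker drug-chain peaks suggest poorer entry without proving it.

Finally, carry the mixture that responds at a low dose, with its verified ratio, into structural work. Recheck basal activity and the fingerprint, and record a fresh inhibitor-free reference, because lipid alone can shift signals.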